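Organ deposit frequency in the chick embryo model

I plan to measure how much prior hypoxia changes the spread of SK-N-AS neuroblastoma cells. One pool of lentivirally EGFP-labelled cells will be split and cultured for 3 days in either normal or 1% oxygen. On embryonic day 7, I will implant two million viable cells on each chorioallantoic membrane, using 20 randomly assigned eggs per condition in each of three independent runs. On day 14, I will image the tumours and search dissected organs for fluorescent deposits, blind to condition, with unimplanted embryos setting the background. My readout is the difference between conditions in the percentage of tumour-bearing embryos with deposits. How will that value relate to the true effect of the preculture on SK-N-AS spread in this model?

The difference you measure should be a fair estimate of how much the preculture changes the frequency of detectable spread. Both arms come from one pool and receive equal numbers of viable cells, eggs are randomised, and scoring is blind against a defined background.

Could EGFP itself alter growth or invasion? Both arms carry the same label and the same mixture of integration sites, so any such effect is shared. To distort the comparison appreciably, it would have to change the response to hypoxia specifically, or push spread to a floor or ceiling in both arms, and nothing here suggests either. EGFP does need oxygen to become fluorescent, but it matures within hours of reoxygenation, and you image seven days after implantation.

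The straightforward reading therefore holds. Expect your value to reflect the true effect among tumour-bearing embryos in direction and approximate size. If 40 to 50 per arm are scorable, the 95% interval will be roughly 15 to 20 percentage points either side, provided the three runs agree.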